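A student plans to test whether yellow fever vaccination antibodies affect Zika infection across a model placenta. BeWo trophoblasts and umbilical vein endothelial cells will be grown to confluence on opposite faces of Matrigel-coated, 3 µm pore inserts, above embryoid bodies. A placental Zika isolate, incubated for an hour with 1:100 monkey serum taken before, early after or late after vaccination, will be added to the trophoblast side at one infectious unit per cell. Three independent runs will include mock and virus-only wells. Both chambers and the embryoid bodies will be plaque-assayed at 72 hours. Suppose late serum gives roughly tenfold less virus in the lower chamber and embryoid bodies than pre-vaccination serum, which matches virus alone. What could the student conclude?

I'll follow the virus from the inoculum. It first spends an hour with serum, where cross-reactive antibody could neutralise it. Survivors infect trophoblasts, multiply and reach the lower chamber and embryoid bodies, so the final titre combines entry, replication and passage.

Could Zika damage the layers and simply leak through? Some damage is possible by 72 hours, but every infected arm gets the same isolate and dose. Leakage alone would tend to erase a difference, and less damage with late serum would itself most likely reflect protection. It limits claims about the route without undoing the comparison.

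Could antibody travel along and suppress plaques in the assay? It starts at 1:100, only part crosses, and titration dilutes it further. A tenfold artefact in both medium and embryoid bodies therefore seems unlikely. Pre-vaccination serum matching virus alone also argues against nonspecific serum inhibition.

I think the student could conclude that late post-vaccination serum reduces infectious Zika beyond this model barrier about tenfold, probably through cross-reactive antibodies, with no net enhancement at this dilution. A similar fall in the upper chamber would favour neutralisation or reduced trophoblast infection over a specific block to crossing. IgG depletion would confirm antibody involvement, and protection in pregnancy would remain untested.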